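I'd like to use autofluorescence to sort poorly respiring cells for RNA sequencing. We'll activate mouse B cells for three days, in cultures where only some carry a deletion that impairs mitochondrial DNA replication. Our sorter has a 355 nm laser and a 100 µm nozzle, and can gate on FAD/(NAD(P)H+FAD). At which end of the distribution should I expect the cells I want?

Your gate would rely on an indirect signal from cells that have lived with their defect for days. The familiar prediction, that NADH builds up and the ratio drops, describes a sudden block. Given time, cells can change how much cofactor they hold and which pathways they use, so that prediction may fail.

Healthy B cells gain NAD(P)H on activation, while these mutants can stay near resting levels, with similar or higher FAD. Compensation may contribute, but the cause is unsettled. Collecting the low end could therefore give you mostly healthy activated cells.

Your mutants may well be at the high end, despite respiring less. Results differ between labs, so run a pilot before choosing a gate. Take resting and activated cells of known genotype, equilibrate them for 45–60 minutes with and without glucose, and record both channels. Resting cells matter because they may share the high end. Then add oligomycin, titrated around 10 µM, and read to a plateau. NAD(P)H should climb in respiring cells and barely move in deficient ones. Choose your gate from that pilot, sort untreated cells at the same glucose concentration, and confirm the fractions by oxygen consumption.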